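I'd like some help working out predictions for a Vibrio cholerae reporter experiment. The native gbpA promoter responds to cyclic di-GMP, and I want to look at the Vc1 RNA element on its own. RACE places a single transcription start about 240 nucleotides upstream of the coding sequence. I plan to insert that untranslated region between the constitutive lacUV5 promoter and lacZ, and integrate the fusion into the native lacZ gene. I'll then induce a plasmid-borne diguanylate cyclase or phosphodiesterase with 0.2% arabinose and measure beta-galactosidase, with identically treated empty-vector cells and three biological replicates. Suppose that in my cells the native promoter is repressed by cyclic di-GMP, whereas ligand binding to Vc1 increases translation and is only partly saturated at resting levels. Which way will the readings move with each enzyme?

Promoter replacement works for bacterial leaders that regulate an RNA after initiation. It relies on the leader carrying the whole regulatory element, and on transcription coming from the substituted promoter. The full gbpA leader should meet the first requirement, provided its own ribosome-binding site drives lacZ.

The second requirement could fail if the 240 nucleotides concealed another promoter. To reverse the prediction, that promoter would have to be repressed by cyclic di-GMP and strong enough to rival lacUV5. RACE can miss weak starts, but one that active should have appeared as a shorter product. The single mapped start makes this unlikely, and the known repressible promoter lies upstream of the inserted sequence.

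The method also needs room for occupancy to change. Partial saturation provides this in both directions, although the responses need not be equal. Growth for several generations after induction will let the stable, pre-existing beta-galactosidase dilute out.

The diguanylate cyclase should therefore raise beta-galactosidase activity above the empty-vector value, and the phosphodiesterase should lower it. Repression of the native promoter does not enter the prediction, because that promoter no longer drives the reporter.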